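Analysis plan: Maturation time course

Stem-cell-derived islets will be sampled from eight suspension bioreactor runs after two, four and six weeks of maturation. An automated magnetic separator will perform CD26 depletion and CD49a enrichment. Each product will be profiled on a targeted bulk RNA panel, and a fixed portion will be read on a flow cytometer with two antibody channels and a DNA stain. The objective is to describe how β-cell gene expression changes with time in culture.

The usual first choice would be to gate on C-peptide and NKX6.1 and report the double-positive percentage. That pairing leaves δ cells unidentified, although they can co-purify in this separation and reach roughly a sixth of the product. Because experience differs among laboratories, we will measure carryover at every harvest.

The two channels will therefore carry C-peptide and somatostatin. We will gate on nucleated singlets, since a β cell stuck to a δ cell would look polyhormonal. Estimated β purity will be C-peptide-only events divided by all nucleated singlets, and δ carryover will be somatostatin-only events over the same denominator. The other two quadrants will be reported separately. INS, GCG and SST qPCR on all three separator outputs will test whether SST concentrates in the CD49a+ product.

A δ fraction that drifts with culture age could imitate maturation. We will plot it against time and, if replication permits, model expression with terms for week, run and δ fraction. Key gene products will be co-stained with each hormone before being attributed to β cells.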